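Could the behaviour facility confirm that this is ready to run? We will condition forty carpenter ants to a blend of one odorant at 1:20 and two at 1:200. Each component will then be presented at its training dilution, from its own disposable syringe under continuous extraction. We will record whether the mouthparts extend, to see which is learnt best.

Odour carryover is the usual concern, but your separate syringes and extraction cover it.

My hesitation is over pairing a powerful stimulus with a binary score, since driving a response hard can erase differences in what supports it. In drug-treated prostate cancer cells, harsh stress conceals a delay in forming RNA-protein granules that mild stress reveals, probably by overriding the defect.

Your odours could likewise override a deficit in memory, making all three seem equally learnt. Honeybees show this pattern, probably through a ceiling, though in ants I can only suspect it.

Before booking, please pilot every component at 1:2000, a tenth of your weakest training concentration, because the training levels alone may disguise unequal learning. Check that separate ants can learn and discriminate each there. Go lower if all still match the blend, or somewhat higher if all fail, then put that common dilution first in your test sequence.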